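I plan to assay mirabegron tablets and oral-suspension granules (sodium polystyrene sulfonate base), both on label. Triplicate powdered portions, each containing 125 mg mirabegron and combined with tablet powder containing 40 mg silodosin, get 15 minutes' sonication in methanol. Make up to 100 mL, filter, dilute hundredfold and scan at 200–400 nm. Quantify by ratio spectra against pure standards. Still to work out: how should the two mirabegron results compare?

Your dilution gives a nominal 12.5 μg/mL mirabegron and 4 μg/mL silodosin, so the two results should agree if methanol releases the drug equally from both products.

The tablet excipients could absorb ultraviolet light or trap some drug, but the main matrix polymers absorb little at useful wavelengths, and any dissolved antioxidant is minor and heavily diluted. Powdering destroys the release-controlling structure, and mirabegron is sufficiently soluble in methanol. I would expect a bias of a few percent at most.

The granules are different because sodium polystyrene sulfonate is a cation-exchange resin. It holds protonated mirabegron on fixed sulfonate groups, which is how the suspension achieves extended release. Freeing the drug requires another cation to replace it or a base to deprotonate it. Neat methanol supplies essentially neither, and the small amount of electrolyte from excipients is unlikely to be enough. Grinding and sonication speed diffusion without removing that requirement. The bound drug will be discarded with the resin on the filter, and ratio spectra cannot correct for drug that never reaches the cuvette. Silodosin is also an amine, so the resin may capture some of it too.

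Expect the tablets to read near 100% of label and the granules substantially lower, even though both contain the stated amount. The size of the shortfall needs measuring, and the triplicates may agree well despite it. Extract the granules with a competing electrolyte or base, such as aqueous methanol containing ammonium acetate, or ammoniacal methanol, and prepare standards and blanks in the same solvent. Check drug stability and re-extract the residue until no more appears. Good recovery of freshly spiked mirabegron would not by itself prove that the originally bound drug had been released.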